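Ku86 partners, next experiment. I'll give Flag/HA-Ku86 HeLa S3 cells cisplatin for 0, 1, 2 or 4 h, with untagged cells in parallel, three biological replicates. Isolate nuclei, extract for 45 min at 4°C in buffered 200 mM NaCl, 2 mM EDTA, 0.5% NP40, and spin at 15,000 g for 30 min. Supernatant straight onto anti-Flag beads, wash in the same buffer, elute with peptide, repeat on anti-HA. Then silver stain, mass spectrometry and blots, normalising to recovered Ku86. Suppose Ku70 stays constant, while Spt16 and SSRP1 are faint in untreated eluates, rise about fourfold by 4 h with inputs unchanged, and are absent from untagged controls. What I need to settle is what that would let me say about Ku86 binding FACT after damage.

Constant Ku70, unchanged inputs and clean untagged controls would make this a real, damage-dependent increase in FACT recovered with Ku86. The difficulty is what holds them together. Ku binds DNA ends very tightly, FACT binds nucleosomes and distorted DNA, and SSRP1 recognises cisplatin adducts through its HMG domain. A single platinated fragment could therefore carry both.

Nothing in this preparation removes such fragments. There is no nuclease, EDTA inhibits most endogenous DNases, 15,000 g leaves small chromatin pieces in solution, and Ku stays on DNA in 200 mM salt. A bridged complex would survive both affinity steps and be absent from untagged controls. Adducts also accumulate over 4 h, so bridging predicts the same rise as induced protein binding. Ku70 is no check on this, since it dimerises with Ku86 without DNA.

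I should split the 0 h and 4 h extracts into untreated, Benzonase-treated and ethidium bromide (about 50 µg/ml) portions before the Flag step. Benzonase needs magnesium in excess of the EDTA, with a matched mock incubation and confirmation that the DNA was digested. Loss of FACT with Ku70 retained would indicate dependence on DNA. Persistence under both treatments would support a protein-mediated association, although direct contact would still need purified proteins.

As planned, I could say only that cisplatin increases FACT co-purification with Ku86 about fourfold, possibly through shared DNA. I could not yet say that Ku86 binds FACT.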